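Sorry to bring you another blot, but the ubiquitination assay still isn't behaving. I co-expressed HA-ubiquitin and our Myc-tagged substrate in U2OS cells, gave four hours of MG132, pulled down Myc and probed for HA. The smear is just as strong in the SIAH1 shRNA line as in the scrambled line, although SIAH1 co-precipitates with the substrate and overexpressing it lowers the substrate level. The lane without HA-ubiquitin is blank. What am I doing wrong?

If your pulldown is native, the smear may come from ubiquitinated proteins bound to your substrate, which the no-HA lane can't exclude. Boil the cells for ten minutes in 1% SDS with 10 mM NEM, dilute tenfold into Triton buffer, then pull down Myc. Include HA-ubiquitin without substrate to catch bead background.

Next, check the knockdown by qPCR, since endogenous SIAH1 blots poorly. If it's good, SIAH2 or other ligases may be covering for it, especially with overexpressed substrate. Try a quarter as much substrate plasmid and deplete both SIAHs.

In the same run, compare wild-type and RING-mutant SIAH1 overexpression, normalising to recovered substrate. More smear with wild type alone supports ligase activity. If depletion still changes nothing, a cycloheximide chase of endogenous substrate will better test whether SIAH1 normally matters.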